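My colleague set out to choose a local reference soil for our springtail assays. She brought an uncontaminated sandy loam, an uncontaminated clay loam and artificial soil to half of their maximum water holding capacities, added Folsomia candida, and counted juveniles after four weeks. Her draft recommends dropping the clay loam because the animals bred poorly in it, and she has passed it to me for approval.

The clay loam may simply have been too dry. Half of capacity suits artificial soil, but fine soils grip water tightly and can reach −1,600 hPa even at 60%. Before rejecting it, repeat the assay at equal matric potential, about −40 hPa (pF 1.6). Start the sandy loam at 70% and the clay loam at 75%, wait two days, and adjust using a tensiometer. Final values of 65–80% are reasonable. The target comes from sparse earthworm work, so include the original moisture alongside it to see whether springtail breeding recovers.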